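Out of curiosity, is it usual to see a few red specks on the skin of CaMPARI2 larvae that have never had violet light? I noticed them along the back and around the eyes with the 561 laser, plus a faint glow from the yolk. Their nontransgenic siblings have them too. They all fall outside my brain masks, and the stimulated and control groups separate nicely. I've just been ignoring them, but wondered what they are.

Yes, that's normal, and you're fine to keep ignoring them. The specks are most likely pigment cells. Iridophores sit along the back and around the eyes, and their reflective crystals can bounce a little laser light into the red channel. Xanthophores in the dorsal skin may add some autofluorescence, and the yolk is naturally fluorescent too.

Since the nontransgenic siblings have the same specks, they aren't converted CaMPARI2, and outside your masks they won't affect the measurements. If they distract in a figure, apply the brain mask before making the maximum projection and say so in the legend.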